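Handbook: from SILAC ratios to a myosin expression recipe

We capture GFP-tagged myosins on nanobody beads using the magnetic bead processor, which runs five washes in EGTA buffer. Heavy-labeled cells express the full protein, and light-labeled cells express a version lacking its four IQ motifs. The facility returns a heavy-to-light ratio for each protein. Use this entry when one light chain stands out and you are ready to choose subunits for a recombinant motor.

An isotope ratio reports only what survived washing, which favors slowly dissociating chains. Calmodulin can read as background in EGTA while filling most IQ sites of the working motor in EGTA.

1. Run captures in 1 mM EGTA and in 1 mM calcium, each with the deletion control, because calcium may retain calmodulin. Keep hits from either, and test calmodulin regardless.
2. Coexpress the heavy chain, top hit and calmodulin. Purify with free calmodulin to replace losses.
3. Titrate both chains into EGTA gliding assays, singly and combined, covering 0–10 µM calmodulin. This step matters most, since rising speed suggests vacancies that ratios cannot show.
4. If calmodulin speeds gliding and the top hit reduces that gain, supply the hit only by coexpression, because its excess probably competes for calmodulin's sites. Keep calmodulin saturating. A fully occupied, unresponsive motor needs no supplement.
5. Do not move motility assays into calcium because capture improved. Calcium can strip calmodulin and slow myosins.
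6. Before reporting composition, measure chain ratio, complex mass and IQ-dependent recruitment in cells, because non-native combinations can also run fast.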